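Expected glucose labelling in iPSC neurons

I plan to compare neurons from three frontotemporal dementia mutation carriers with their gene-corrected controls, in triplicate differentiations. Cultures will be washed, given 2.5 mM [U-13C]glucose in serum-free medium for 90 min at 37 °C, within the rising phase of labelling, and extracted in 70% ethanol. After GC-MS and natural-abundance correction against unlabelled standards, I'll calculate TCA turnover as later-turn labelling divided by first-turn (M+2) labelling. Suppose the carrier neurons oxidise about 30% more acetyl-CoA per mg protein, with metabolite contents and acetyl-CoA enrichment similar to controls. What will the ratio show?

Uniformly labelled glucose yields M+2 acetyl-CoA. On the first turn, this condenses with unlabelled oxaloacetate, giving M+2 citrate and then M+2 glutamate, succinate, malate and aspartate. When labelled oxaloacetate returns and meets another labelled acetyl-CoA, M+3 and M+4 species and eventually heavier ones appear. Later-turn labelling therefore lags behind first-turn labelling, and the ratio climbs with time at a pace set by cycle flux relative to the size of the pools being labelled.

The main question is whether this ratio can report a rate at all. At isotopic steady state, the distribution depends on acetyl-CoA enrichment and dilution by other carbon sources, so a faster cycle could give exactly the same ratio as a slower one. Here, however, the 90-minute sample falls within the rising phase, when speed still matters. Larger metabolite pools could offset a faster flux, and different acetyl-CoA enrichment could shift the ratio independently of flux, but both are similar between the groups. None of these conditions undermines the comparison.

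With about 30% more flux through pools of the same size, the carrier neurons should move along approximately the same labelling curve about 1.3 times as fast. Their pattern at 90 minutes should resemble what the controls would reach at roughly 115–120 minutes. M+2 may itself be higher, but the later-turn species rise proportionally faster, so dividing by M+2 does not cancel the difference. The size of the change depends on how far each metabolite has progressed towards its plateau and on exchange with the large glutamate pool, so it need not equal the change in flux.

The ratio should be higher in the carrier neurons than in their gene-corrected controls, correctly indicating faster TCA turnover. As a rough estimate, expect a rise of a few tens of percent at most, and less in metabolites whose labelling is beginning to level off.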